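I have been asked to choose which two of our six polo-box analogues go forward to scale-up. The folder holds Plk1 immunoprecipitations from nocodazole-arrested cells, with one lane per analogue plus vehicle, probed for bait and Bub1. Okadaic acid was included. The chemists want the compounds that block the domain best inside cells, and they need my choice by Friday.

Ranking by Bub1 might reward the wrong property. Its docking depends on Cdk1, which probably slows when Plk1 is inhibited, so a third to over half can go without displacement, despite those additives.

I will rank by self-primed PBIP1/CENP-U instead, taking R as its phosphorylated band over bait and scoring 1 − R(analogue)/R(vehicle). If that band fades in the inputs, I will shorten treatment. Each finalist also needs a verified resistant bait that still binds phosphopeptide, where any loss flags indirect or off-target action. Labs disagree about this effect, so I will check Bub1 there too.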